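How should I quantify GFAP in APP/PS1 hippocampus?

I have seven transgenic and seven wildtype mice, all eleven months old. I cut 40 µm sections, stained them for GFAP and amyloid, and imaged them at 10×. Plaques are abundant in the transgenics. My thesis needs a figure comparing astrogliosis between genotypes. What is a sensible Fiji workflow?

Most people would draw around the hippocampus, threshold it and compare percent area. Keep that number, but it could put your transgenics below the wildtypes even with conspicuous gliosis, because astrocytes away from plaques may lose GFAP while those nearby form bright clumps.

Measure the clumps too. Take the mask from your fixed threshold and run Analyze Particles with size 1400–Infinity µm², circularity 0–1 and Show set to Masks. Skip watershed, which splits clusters, and hole filling, which inflates them. Settle the size limit on a few pilot images before comparing genotypes.

Pool seven or eight matched sections per mouse:

- Total coverage (%) = 100 × Σ positive area / Σ region area.
- Clustered coverage (%) = 100 × Σ retained area / Σ region area.

Your figure should show both for the whole hippocampus, dentate gyrus, CA and stratum lacunosum-moleculare, since regions can disagree too. More clustered coverage with flat or reduced total coverage suggests focal astrogliosis.

Evidence for a reduced total is limited, and an increase is more commonly reported. Check your result by overlaying the masks on both channels and varying the settings a little.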